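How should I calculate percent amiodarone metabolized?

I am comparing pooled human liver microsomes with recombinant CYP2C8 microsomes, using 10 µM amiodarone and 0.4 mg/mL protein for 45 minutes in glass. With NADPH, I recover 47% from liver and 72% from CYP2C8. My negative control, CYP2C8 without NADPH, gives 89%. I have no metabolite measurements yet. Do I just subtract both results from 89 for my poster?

That subtraction works only for CYP2C8. Percent depletion is 100 × (parent without NADPH − parent with NADPH) / starting parent, with every term from the same preparation. If your percentages refer to starting parent, CYP2C8 gives 17%, provided the difference exceeds replicate scatter.

For liver, write "47% of parent recovered; fraction metabolized undetermined." I would not print even an approximate turnover. Greasy drugs can vanish without being metabolized, and that loss may differ by tens of points between preparations, glass and matched protein notwithstanding. Your liver tubes might lose just as much with no NADPH at all. This has not been mapped across many drugs, so you need to check yours.

Rerun both preparations with and without NADPH, adding a microsome-free blank and non-expressing host microsomes with NADPH. Sample at zero and several early times. Also quantify desethylamiodarone against an authentic standard, correcting for any in your stock, since even your CYP2C8 background approaches the depletion. Compare rates while product rises linearly, and label any large shortfall in products as unexplained loss.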